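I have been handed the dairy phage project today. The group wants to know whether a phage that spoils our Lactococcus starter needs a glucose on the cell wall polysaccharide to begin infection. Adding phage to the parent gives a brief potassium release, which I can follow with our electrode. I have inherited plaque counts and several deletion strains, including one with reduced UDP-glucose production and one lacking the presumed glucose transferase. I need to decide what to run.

The usual approach would be to take whichever glucose mutant plaques poorly and call it receptor-free, but that treats restricting supply as equivalent to preventing attachment. My supply mutant still has its transferase. Any remaining precursor could put enough glucose on the wall for a small phage dose, and I would wrongly dismiss the sugar.

Colicin N in E. coli is my warning. The supply mutant ΔgalU loses potassium almost like wild type, while the transferase mutants ΔwaaG and ΔwaaF stay flat. Yet ΔgalU and ΔwaaG both look partly sensitive by growth. Plaques, too, could make my strains look more or less responsive than the electrode would.

So the transferase deletion is my candidate negative. I will pilot every strain at my intended dose and recording time, with and without phage, using three independent cultures. I will zero at addition, subtract untreated drift, and divide initial slopes by the parent's. Only a strain matching its untreated trace qualifies.

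I have no evidence yet that this supply mutant leaks. If it responds, I will have its wall sugars measured alongside the transferase mutant's.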